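Fly microscopists tend to assume that a reporter giving normal pictures leaves movement normal. However, the actin reporter GMA-GFP changes the speed of pupal fat cells, for unknown reasons, without obvious abnormalities. Tracking nuclei with and without it exposes the bias.

Cell biologists measure autophagy, the cell's recycling, by blocking its last step with bafilomycin. The drug also raises an initiation signal, probably through reactive oxygen species, so fed controls already look partly starved.

In each case, the reference sample has been treated by the assay.

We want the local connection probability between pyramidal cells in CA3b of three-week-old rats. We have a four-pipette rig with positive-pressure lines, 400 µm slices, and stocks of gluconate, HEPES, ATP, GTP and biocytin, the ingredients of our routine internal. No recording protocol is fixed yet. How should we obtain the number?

Routine practice would expose every working circuit to a reagent, leaving no untouched sample to reveal any disturbance.

| Part | Flies | Autophagy | Slices |
|---|---|---|---|
| Exposure | Reporter | Bafilomycin | Pipette solution |
| Altered quantity | Speed | Initiation signal | Detected connections |
| Reference needed | No reporter | No drug | No nucleotides |

The direction must be learned separately, and here it is downward. Whole-cell recording can mask CA3 connections, possibly through leaking ATP and GTP. Clean recordings give 1% or less, against 4–5% with nucleotide-free pipettes or voltage imaging.

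Test this before concluding that wiring is sparse or axons are cut. Alternate standard and ATP/GTP-free internals in separate slices, matching age, temperature and spacing, for roughly 500 directions each. Unlike a reporter, nucleotides support the cell, so monitor rundown without them. Report both rates and their ratio.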